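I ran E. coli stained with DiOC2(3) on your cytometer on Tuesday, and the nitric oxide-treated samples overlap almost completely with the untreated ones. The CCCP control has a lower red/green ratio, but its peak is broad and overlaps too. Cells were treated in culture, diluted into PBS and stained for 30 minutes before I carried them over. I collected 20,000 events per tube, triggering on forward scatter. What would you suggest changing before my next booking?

The NO effect probably wore off before you measured it. Respiratory inhibition is largely reversible, so dilution and 30 minutes of staining allow recovery. Your overlapping CCCP control suggests poor dye loading too, and I'd fix that first.

1. Add EDTA, because the outer membrane excludes DiOC2(3). Start with 1 mM EDTA and 30 µM dye at about a million cells per mL, titrating EDTA if needed.
2. Keep the cells energised. Plain PBS starves them, so include their carbon source, such as amino acids for LB cultures or glucose for minimal glucose cultures.
3. Stain first, then add fresh donor at the cytometer. Read the same tube before addition and at about 2, 5 and 15 minutes, without washing.
4. Trigger on side scatter with logarithmic scales, since forward scatter separates bacteria poorly from noise. Set the threshold using filtered buffer, gate on green-positive cells and calculate red/green per cell. Your 20,000 events are plenty if they are bacteria.
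5. Bring unstained, spent-donor and CCCP controls (try 5 to 25 µM). Run CCCP last because it carries over.

Use a short booking to get untreated and CCCP samples clearly separated. If they still overlap, try DiBAC4(5) or DiSC3(5). If they separate and NO does nothing, your cells may really be maintaining their potential. That may be easier for them in rich broth, so if you use it, repeat the same dose on cells grown in minimal salts with 0.4% glucose, with untreated and CCCP references for each medium.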